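Staining a tissue section is meant to show how the body has received an implant. But slices of aerogel, a rigid porous material, readily float off common slides in the staining baths, possibly for lack of contact. You see an empty space and think that the implant dissolved.

A skin permeation test is meant to show whether a drug gets through. But loosely weighted hydrogel microneedles can rise out of the skin under a liquid reservoir, and you wrongly call the drug impermeant. Both methods depend on an attachment that fails once the wet work begins.

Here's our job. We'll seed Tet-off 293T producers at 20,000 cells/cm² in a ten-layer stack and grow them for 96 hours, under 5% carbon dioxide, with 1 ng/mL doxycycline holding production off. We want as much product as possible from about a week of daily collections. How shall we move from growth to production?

Whatever we choose means pouring liquid across a lightly anchored layer, and every pass can weaken its hold. The cells are our section, or our needles, and the plastic is our slide, or our skin. If we wash them, the week's total tends to be smaller and harder to reproduce, probably because we've unsettled the sheet. We'd be tempted to call them weak producers.

The histologist can use albumin as glue, and the pharmacologist a clamp. Here, coating with poly-L-lysine doesn't help, but we can do without the wash, because medium changes alone release repression at this dose. So drain gently, don't rinse, and immediately begin slowly adding 1,000–1,500 mL of warm, doxycycline-free complete medium. Level the layers. Discard and refeed at 24 hours, then harvest and refeed every day from 48.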